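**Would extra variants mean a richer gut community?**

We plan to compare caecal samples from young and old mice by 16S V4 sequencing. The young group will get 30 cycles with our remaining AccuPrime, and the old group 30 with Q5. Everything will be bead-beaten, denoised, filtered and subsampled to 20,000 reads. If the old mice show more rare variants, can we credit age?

**Best answer:** Unequal depth is the usual objection, but your subsampling covers that.

My concern is that the groups get different tools, and the more accurate one is easily presumed cleaner in every respect. An accuracy rating covers one kind of mistake, while others can rise unnoticed.

Here the rating covers miscopied bases. It omits chimeras, formed when unfinished strands prime on related templates. On limited evidence, expect roughly 8% chimeric reads from Q5 and 1% from AccuPrime, although Q5 halves base errors. Your old mice could look richer through PCR alone.

So you couldn't credit age. Fidelity doesn't predict chimera rate, and while denoising removes most base errors, chimera callers miss many hybrids. Amplify a mock community and a few caecal extracts with both enzymes, at 30 cycles and fewer. Score mock chimeras against the known sequences, choose on that count, denoised errors and yield, and use the winner for both age groups.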